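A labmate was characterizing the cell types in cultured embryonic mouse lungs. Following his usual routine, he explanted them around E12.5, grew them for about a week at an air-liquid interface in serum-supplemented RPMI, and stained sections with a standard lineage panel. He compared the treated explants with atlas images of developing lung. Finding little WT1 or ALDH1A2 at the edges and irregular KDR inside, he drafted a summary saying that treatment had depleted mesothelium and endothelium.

Comparing explants with embryonic anatomy is customary, but it assumes that markers survive culture unchanged. WT1, ALDH1A2 and KDR can lose their proper patterns in untreated lungs grown this way, so his images establish neither cell loss nor a treatment effect. Agreement between the two mesothelial stains offers no reassurance, as both are affected.

His reference should be independent control explants of the same final age, stained beside uncultured E14.5 lung. A marker that works only in the uncultured tissue should leave the panel. He can reassess endothelium with EMCN, which usually remains faithful, as do ACTA2 and TAGLN for smooth muscle and POSTN for fibroblast matrix. He should then confirm that blinded controls pass his revised criteria.

Without a validated marker, the summary should call the mesothelium not assessable and give no coverage figure for any surface. Studying that layer would take uncultured lungs, a validated shorter culture or a validated lineage label. Knowledge of these failures is limited and descriptive, and the fate of the mesothelial cells remains unsettled.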